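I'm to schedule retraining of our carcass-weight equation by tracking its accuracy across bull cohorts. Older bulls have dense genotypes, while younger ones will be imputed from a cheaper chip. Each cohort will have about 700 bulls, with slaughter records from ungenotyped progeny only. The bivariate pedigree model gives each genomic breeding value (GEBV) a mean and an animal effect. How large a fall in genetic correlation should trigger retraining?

I'd be carrying one assumed value across conditions that might change it. Any such change then surfaces in whatever I estimate. It reminds me of counting protein radicals with a fixed reference spectrum: a binding partner can reduce their absorbance, and the fit reads that as fewer radicals.

My fixed reference is a GEBV residual of zero, and my changed condition is imputation. Extra noise in younger bulls would probably enter their genetic variance. On theory alone, heritability slipping from one to 0.64 would cut the correlation by a fifth. I could pay for retraining when the genotypes were what needed attention.

I can't set a trigger until the GEBV residual is estimated, given that heritability can sink to 0.4. For each cohort I'll fit the GEBV alone, checking imputation, sample identity and parentage if heritability is clearly under one. Then I'll free both residual variances, omitting their covariance because bulls lack slaughter records, and schedule retraining only for a decline beyond the sampling error of those fits.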